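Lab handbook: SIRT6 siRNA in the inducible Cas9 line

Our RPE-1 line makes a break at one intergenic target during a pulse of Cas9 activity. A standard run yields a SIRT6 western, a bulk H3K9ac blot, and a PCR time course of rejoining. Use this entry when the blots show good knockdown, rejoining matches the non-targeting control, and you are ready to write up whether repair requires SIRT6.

Before writing, establish whether the break lost SIRT6 for the entire repair period. The little protein left on a blot may be plenty for one target.

1. Pilot recruitment in cells transfected with non-targeting siRNA exactly as for knockdown. Transfection may alter timing, so untransfected cells are an unreliable guide.

2. Fix cells before the pulse, when it ends, and across repair, starting with 4, 16, and 24 hours later. Never skip the last harvests, because a depleted protein can accumulate slowly. Reserve unfixed portions for western and repair PCR so all readouts describe the same cells.

3. Perform chromatin immunoprecipitation for SIRT6 and H3K9ac. These are the decisive measurements, showing local presence and activity. Include IgG for background and total H3 for nucleosome content. Use the same antibodies throughout so recovery is comparable.

4. Amplify to one side of the cut, since spanning primers miss broken DNA. Add a distant locus to reveal general changes. Verify similar cutting, because fewer breaks would mimic weaker recruitment.

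5. Calculate percent input minus IgG. At each time, residual occupancy equals knockdown divided by control. Omit ratios where the control is near background, as they are mostly noise. Identify recruitment against uncut cells, and divide H3K9ac by H3.

6. Plot occupancy and acetylation together. SIRT6 should remain near background, and H3K9ac should stay high when it falls in controls. Late SIRT6 with falling H3K9ac suggests residual activity, without proving that it caused repair.

7. If SIRT6 arrives or went unmeasured, record "rejoining unchanged at the depletion achieved; requirement unresolved." Neither close replicates nor another affected phenotype shows that depletion sufficed to test rejoining.

8. Repeat unresolved cases with a knockout or degron, including these checks. Reserve "dispensable" for normal repair with local function suppressed. We set no numerical pass mark, because support for this procedure is semiquantitative and comes from another sirtuin at one locus.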